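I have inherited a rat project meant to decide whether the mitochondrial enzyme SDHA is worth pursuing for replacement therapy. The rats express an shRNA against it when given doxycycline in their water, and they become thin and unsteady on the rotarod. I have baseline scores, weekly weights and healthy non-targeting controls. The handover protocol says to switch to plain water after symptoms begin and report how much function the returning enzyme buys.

What changes when I swap the bottles? The hairpin switches off, and the rats also stop drinking an inhibitor of mitochondrial translation. Animals already short of a respiratory enzyme may be the only ones it troubles. My controls could therefore stay flat, and the genotype × withdrawal term could be convincing, even if returning SDHA did nothing. A therapy decision needs the enzyme's own effect, so I must supply it while the drug stays.

First, I will recode the cDNA with synonymous changes so that it escapes the hairpin, and put it in an AAV that reaches the affected rat tissues.

Next comes a dose pilot. I want roughly normal expression in those tissues, and I must assay the heart too. An intravenous dose sufficient for the brain can drive cardiac expression dangerously high.

Once deficits appear, I will randomize rats, balanced on rotarod scores, to SDHA vector or empty vector. Both groups keep the same doxycycline, and I will track water intake to confirm it. This is my primary contrast.

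Around it I need the plain-water group, medicated non-targeting rats, uninduced transgenics and some healthy rats given vector to expose toxicity.

I will follow weight and rotarod for about twelve weeks. Tissue cohorts at baseline, early recovery and the end will provide SDHA levels in nervous tissue, heart and muscle, plus complex II activity and neuron counts.

A vector benefit on medicated water would support replacement. Recovery only on plain water, especially ahead of the enzyme, would implicate the drug. Before believing a negative result, I must exclude missed cells, overexpression injury and neurons lost before treatment.

I should not assume that rats have this sensitivity, since the mouse evidence is slim and inconsistent between labs. I will check by comparing doxycycline with plain water in rats depleted through a constitutive hairpin.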